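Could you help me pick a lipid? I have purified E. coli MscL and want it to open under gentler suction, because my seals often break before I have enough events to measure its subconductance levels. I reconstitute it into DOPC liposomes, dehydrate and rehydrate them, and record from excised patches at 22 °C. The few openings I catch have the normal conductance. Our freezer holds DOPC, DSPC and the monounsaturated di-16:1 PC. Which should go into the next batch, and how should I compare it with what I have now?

Most people would first try a shorter lipid that is fluid at the recording temperature, and that is the right choice here. Use di-16:1 PC. MscL flattens as it opens, so a thinner bilayer lowers the energy cost of opening.

That argument can fail in nanodiscs, where long, high-melting DSPC assembled in the cold can favor expansion, possibly because too few lipids must cover an area fixed by the scaffold. Your channels are in liposomes. No protein belt sets their membrane area, so ordinary thickness reasoning applies. DSPC would simply form a stiff gel at 22 °C.

1. Dry separate films of di-16:1 PC and DOPC under nitrogen, and remove the remaining solvent under vacuum.
2. Hydrate them in your reconstitution buffer at room temperature, where both are fluid, and sonicate to disperse them.
3. Add detergent as you normally do, then add MscL from a single purification at the same protein-to-lipid ratio in each.
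4. Remove the detergent with adsorbent beads and pellet the proteoliposomes.
5. Dehydrate and rehydrate both batches side by side, and induce blisters in recording solution containing magnesium.
6. Excise patches with closely matched pipettes and apply identical, slow suction ramps at the same voltage. Note the pressures of first opening and of rupture.
7. If you can image the patch, calculate tension as T = ΔP × r/2, where ΔP is the pressure difference and r is the radius of curvature. This keeps differences in patch shape from passing for a lipid effect.
8. Repeat with independent reconstitutions, then hold patches just above threshold and build amplitude histograms to find the subconductance levels.

Expect the channel to need less suction in the shorter lipid, though it will still need some. If the thinner patches prove fragile, blend in DOPC until the seals last.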